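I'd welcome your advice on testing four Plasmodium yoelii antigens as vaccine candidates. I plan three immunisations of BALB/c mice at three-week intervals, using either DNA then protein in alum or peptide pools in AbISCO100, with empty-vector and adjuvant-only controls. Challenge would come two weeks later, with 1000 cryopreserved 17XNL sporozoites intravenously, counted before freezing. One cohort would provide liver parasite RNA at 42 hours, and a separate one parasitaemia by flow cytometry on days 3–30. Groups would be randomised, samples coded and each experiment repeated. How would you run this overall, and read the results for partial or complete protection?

I first picture four useless antigens: vaccinated mice should match controls, unless the challenge fails. Could thawing leave too few infectious sporozoites? Intravenous P. yoelii needs only roughly ten fresh sporozoites or fewer to infect many BALB/c mice. Even a tenfold loss leaves about 100 fresh equivalents, so frequent failures would require losses nearer a hundredfold. That is unlikely with a sound stock, and the controls would expose it.

Next I consider the signals. Liver RT-qPCR measures parasite 18S rRNA, and 42 hours precedes substantial merozoite release. Flow dyes detect nucleic acid, so reticulocytes and nuclear remnants can mimic low parasitaemia. That background matters near the detection limit, but cannot mimic a rising infection.

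I would run it as planned, injecting promptly from pooled thawed sporozoites, interleaving groups, and confirming that controls become infected. I would normalise liver 18S to a host transcript, gate against uninfected blood, and check borderline samples by smear. Against each regimen's own control, reduced liver RNA with delayed patency indicates partial liver-stage protection, with a day's delay roughly representing a tenfold reduction. Lower peaks or earlier clearance alone suggest blood-stage protection. No parasitaemia through day 30 indicates complete protection, which undetectable liver RNA supports but cannot establish alone.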